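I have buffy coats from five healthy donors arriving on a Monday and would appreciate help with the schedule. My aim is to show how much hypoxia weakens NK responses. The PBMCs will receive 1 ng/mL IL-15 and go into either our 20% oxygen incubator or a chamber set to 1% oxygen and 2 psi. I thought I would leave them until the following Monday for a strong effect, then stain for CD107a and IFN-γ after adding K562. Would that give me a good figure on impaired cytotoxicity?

Run the challenge on Thursday, which is day 3. Both responses are suppressed then. Waiting until Monday gives equal CD107a and higher IFN-γ in the hypoxic arm, so your figure would suggest that low oxygen is harmless or even useful.

On Thursday, divide each whole-PBMC culture into wells with and without K562. Incubate for five hours at the oxygen level the cells came from, and measure both markers on live CD3-negative, CD56-positive cells. Subtract the percentage positive without targets from the percentage with them. Plot both corrected values for every donor, along with the hypoxic value divided by the normoxic one.

Cytotoxicity needs its own experiment. Enriched NK cells grown in hypoxia kill less by day 3 and are still impaired on day 7, despite normal degranulation by then. The course of killing in whole PBMCs is not established. Set up enriched NK cultures alongside your PBMCs, combine them with targets at 2:1 on Thursday, and image target death for up to 48 hours at 20% oxygen. Base the cytotoxicity panel on those images.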